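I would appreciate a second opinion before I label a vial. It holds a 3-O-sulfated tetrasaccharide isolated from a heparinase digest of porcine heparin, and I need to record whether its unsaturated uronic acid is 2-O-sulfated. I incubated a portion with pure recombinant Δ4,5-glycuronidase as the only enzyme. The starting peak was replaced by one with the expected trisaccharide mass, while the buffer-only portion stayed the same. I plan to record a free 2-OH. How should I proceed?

Go ahead and record the free 2-OH. Glycuronidase results become ambiguous when a 3-O-sulfated tetrasaccharide survives, because that often happens with or without a terminal 2-O-sulfate. Such a survivor would need testing with Δ4,5 2-O-sulfatase and an ultraviolet cross-check. Yours was converted to the trisaccharide, a reaction that a 2-O-sulfate would have blocked, and no other enzyme was present to remove a sulfate first. The ordinary interpretation therefore holds. Label the vial, cite cleavage as the basis, and file both chromatograms with the record.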